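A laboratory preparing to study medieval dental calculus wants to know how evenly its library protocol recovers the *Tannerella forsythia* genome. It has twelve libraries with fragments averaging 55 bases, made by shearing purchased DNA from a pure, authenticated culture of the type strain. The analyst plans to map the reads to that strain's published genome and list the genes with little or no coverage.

A hasty gene list from real calculus could describe the wrong species. *Candidatus* Tannerella abscondita maps to *T. forsythia* but lacks prtH and forsylisin, so it resembles an ancestor that had yet to gain virulence. Such samples need de novo assembly and average nucleotide identity comparisons before a reference is chosen.

These libraries, however, come from one authenticated strain, with no relative present to supply misleading reads. Map them to its genome as planned, calculate depth per gene, and examine poorly covered genes for technical causes such as base composition or repeats.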